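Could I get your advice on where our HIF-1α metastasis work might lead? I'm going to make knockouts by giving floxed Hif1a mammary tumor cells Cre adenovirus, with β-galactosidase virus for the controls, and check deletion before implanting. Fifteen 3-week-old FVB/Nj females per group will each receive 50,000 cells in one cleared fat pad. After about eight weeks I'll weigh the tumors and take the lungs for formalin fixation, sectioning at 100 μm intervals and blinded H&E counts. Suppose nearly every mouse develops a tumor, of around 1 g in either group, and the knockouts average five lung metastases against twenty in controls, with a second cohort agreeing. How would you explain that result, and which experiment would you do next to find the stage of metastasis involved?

The obvious reading is that HIF-1α in the tumor cells promotes lung metastasis, since deleting it cuts the count by about three quarters in two cohorts.

What would make me hesitate is tumor size. Smaller tumors tend to shed fewer cells, so a growth defect could pass for a metastatic one. But the knockouts would need to be substantially smaller, and yours reach about 1 g over the same eight weeks, with nearly complete take in both groups. Size doesn't account for a fourfold gap here.

So I'd ask which step is affected. HIF-1α could support invasion and entry into blood vessels, or survival, exit from vessels and outgrowth in the lung. I'd next inject equal numbers of viable knockout and control cells into the tail veins of matched FVB mice, bypassing the primary tumor, and count lung lesions blind a few weeks later. If the knockouts still give far fewer, there is a defect after entry into the circulation, and looking at labeled cells in the lungs over the first few days would separate seeding from outgrowth. If both colonize equally, that points to an earlier step, which you could follow up by counting circulating tumor cells in mice with fat pad tumors.

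Either way, the first reading holds: HIF-1α promotes metastasis in this model beyond any effect on primary tumor mass.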